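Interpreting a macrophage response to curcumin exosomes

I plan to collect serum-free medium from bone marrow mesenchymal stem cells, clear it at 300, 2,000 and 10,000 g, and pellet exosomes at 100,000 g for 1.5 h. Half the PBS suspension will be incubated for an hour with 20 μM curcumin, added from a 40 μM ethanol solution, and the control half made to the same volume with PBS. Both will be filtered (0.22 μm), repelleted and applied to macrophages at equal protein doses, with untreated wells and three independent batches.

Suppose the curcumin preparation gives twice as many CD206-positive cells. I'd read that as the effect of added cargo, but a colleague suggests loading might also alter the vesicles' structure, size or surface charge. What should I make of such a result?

Reaching 20 μM curcumin from a 40 μM stock requires equal volumes of stock and suspension. The loaded exosomes therefore spend an hour in 50% ethanol, while the controls see only PBS. That much ethanol disrupts membranes, releases contents, and denatures and aggregates proteins. Curcumin itself could alter membrane packing or charge, but its contribution is likely to be small beside the solvent's.

The later steps compound the difference. Filtration removes large aggregates, and repelleting discards released contents along with curcumin that remains dissolved in the ethanol. Equal protein doses then compare a selected, damaged residue with largely intact vesicles, without matching particle number or lipid. This could plausibly shift CD206 as much as the cargo does, and would recur in all three batches.

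A doubling therefore cannot be attributed to curcumin cargo. The vesicles probably will be altered, chiefly by ethanol. Loading should be repeated from a concentrated stock, such as 4 mM to give 0.5% ethanol, with identical solvent in the control. Free curcumin and a vesicle-free curcumin sample taken through the same processing should be included, and particle recovery, size and retained curcumin measured before any remaining difference is assigned to cargo.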